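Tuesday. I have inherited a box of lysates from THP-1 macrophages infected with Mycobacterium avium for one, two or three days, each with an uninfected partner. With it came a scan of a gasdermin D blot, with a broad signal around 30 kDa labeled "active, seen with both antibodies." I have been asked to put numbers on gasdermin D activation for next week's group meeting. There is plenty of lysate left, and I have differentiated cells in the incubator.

I need an LPS plus nigericin lane beside these samples before I measure anything. I'll give my cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. That broad signal could be two gasdermin D fragments, and both antibodies could bind both, so the label doesn't establish which is the pore former. A long 12% run and brief exposure should separate them. I'll quantify, relative to actin, just the band lining up with my control's fragment, probably the upper. Counting an equally strong companion would put me out twofold.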